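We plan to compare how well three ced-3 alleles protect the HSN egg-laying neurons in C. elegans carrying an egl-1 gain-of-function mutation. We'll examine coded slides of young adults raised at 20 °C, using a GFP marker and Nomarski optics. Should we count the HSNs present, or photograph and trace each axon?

Counting cells demands that harm end in disappearance, and a test that demands something extra overlooks real cases. A repaired protease, for instance, can cut its substrate yet fail to take up the customary probe.

That trap needs injured neurons that stay in place. APOE4 worms have them: their HSNs can persist with kinked or hooked axons that become commoner in adulthood and track egg-laying failure, so there axon path must be scored too.

Your egl-1 mutation, however, makes HSNs undergo programmed death in the embryo, and ced-3 encodes the caspase that carries it out. Disappearance is the very event you want to prevent. Count the HSNs, and compare the surviving fraction across alleles.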